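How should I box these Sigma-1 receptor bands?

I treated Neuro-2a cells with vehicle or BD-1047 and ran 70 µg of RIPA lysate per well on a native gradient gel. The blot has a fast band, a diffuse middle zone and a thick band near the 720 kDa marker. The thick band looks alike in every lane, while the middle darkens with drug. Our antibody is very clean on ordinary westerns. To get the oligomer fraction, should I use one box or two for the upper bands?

The detail that stands out is a thick, drug-insensitive top band at 70 µg of RIPA lysate. That is probably background, so leave it out of your oligomer box. At heavy loads, such a band can be just as strong in cells with no receptor. Your ordinary westerns do not rule this out, since specificity for denatured protein need not carry over to native complexes.

Including it adds a large, unchanging amount to both numerator and denominator. Vehicle cells would look highly oligomeric, and the drug effect would shrink. Here is how to settle the boxes.

1. Put Sigma-1 receptor knockout lysate next to your parental lysate on the same native gel, at equal loads. Only regions missing from the knockout earn a box. Do this even if you can manage nothing else.
2. Include lanes at roughly 25 and 60 µg. Expect less top signal at 25 µg, although that alone proves nothing about its identity. Use 60 µg to see faint oligomers only if the zones do not merge.
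3. Confirm the shift with 2 µM BD-1047 on living cells for three hours. Your darkening middle zone is encouraging, and the fast band should weaken with it.
4. If everything agrees, mark the thick band "non-specific," the middle "oligomers" and the fast band "protomers," remembering that the last may contain dimers. Until then, call the labels provisional.
5. Measure the middle (O) and fast (P) boxes on an unsaturated exposure. Report O/(O + P) and P/(O + P) lane by lane. Do not normalise to your ordinary western, where the antibody may react differently.

This pattern has not been established across many cell lines or antibodies, and large assemblies can be real in gentler detergents, so let your own knockout decide. Your numbers will reflect what survived RIPA and will not give subunit counts or proportions inside cells.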